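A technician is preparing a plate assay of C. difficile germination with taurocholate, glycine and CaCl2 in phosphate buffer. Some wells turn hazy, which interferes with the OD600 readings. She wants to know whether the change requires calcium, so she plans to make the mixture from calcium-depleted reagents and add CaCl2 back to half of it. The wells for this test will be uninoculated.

Question 1. When does thorough calcium removal give a misleading control?

It misleads when germination is measured. Spores apparently need low-micromolar calcium apart from the larger co-germinant dose, so their baseline should simply omit added calcium, with depletion examined separately.

Question 2. Does that concern affect her plan?

It does not. Her wells contain no spores, so she cannot be withholding a cofactor from them.

Question 3. How should she proceed?

She should read both mixtures as planned, at equal pH and temperature. Haze confined to the supplemented wells indicates calcium-dependent precipitation.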